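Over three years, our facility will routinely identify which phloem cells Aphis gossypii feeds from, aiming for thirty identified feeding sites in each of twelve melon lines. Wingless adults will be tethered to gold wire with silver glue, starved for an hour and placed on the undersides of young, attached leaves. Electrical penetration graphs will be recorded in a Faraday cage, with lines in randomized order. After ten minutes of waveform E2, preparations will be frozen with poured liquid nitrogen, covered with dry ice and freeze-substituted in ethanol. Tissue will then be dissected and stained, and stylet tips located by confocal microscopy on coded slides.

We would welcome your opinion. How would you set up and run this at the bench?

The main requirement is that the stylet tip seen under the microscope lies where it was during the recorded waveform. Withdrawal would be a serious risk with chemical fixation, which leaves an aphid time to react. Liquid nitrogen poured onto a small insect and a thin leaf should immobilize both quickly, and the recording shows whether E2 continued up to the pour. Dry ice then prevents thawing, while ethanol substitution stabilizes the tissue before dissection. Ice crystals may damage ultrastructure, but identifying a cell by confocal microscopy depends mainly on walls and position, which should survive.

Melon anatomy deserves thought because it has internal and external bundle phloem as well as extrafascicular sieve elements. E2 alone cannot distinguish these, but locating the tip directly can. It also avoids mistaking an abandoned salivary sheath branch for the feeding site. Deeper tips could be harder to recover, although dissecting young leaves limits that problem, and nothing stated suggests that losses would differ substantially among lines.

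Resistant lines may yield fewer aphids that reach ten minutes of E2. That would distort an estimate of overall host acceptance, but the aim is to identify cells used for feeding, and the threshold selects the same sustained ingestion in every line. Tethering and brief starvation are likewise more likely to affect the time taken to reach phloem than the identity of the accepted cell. With 360 sites to collect, however, a loss common to all lines matters too. Could any step remove the stylets before they are frozen in place? Poured nitrogen delivers a push as well as cold, and a small tethered aphid has little grip with which to resist it. A direct stream is liable to dislodge the insect and extract its stylets, leaving a good recording with no tip to find. Putting the blade between stream and insect should reduce that risk, at little cost in freezing speed because young leaves are thin.

Each leaf should therefore be held upper side up, with the aphid hanging beneath and its wire anchored to the same support. After ten minutes of E2, pour onto the upper face opposite the aphid while recording, then cover with dry ice and substitute as planned. Losses should still be expected, so stylet retention in the first batch should set the number of freezes budgeted per line.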